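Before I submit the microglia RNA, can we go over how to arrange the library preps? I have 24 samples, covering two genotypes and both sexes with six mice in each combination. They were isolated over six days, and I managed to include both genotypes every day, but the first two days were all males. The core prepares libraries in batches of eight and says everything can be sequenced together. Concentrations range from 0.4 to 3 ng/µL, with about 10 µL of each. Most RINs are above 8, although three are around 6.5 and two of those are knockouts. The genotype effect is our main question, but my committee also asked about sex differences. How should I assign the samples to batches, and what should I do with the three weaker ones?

Make three batches of eight, each with two wild-type males, two knockout males, two wild-type females and two knockout females. That balances both genotype and sex across library batches. Within that layout, spread each isolation day across batches, keeping same-day wild-type and knockout pairs together where possible. Randomise the order within each batch and sequence everything as one pool.

Keep the three weaker samples and put one in each batch. A RIN of 6.5 is usually workable, and a split of two knockouts to one wild type is no cause for concern. Ask the core to check the traces and DV200, since RIN is less reliable at these concentrations.

You have about 4 to 30 ng per sample, so use one low-input kit with the same input and PCR cycle number throughout. About 2 ng each leaves enough for a repeat of even the most dilute sample. I'd choose a random-primed total RNA kit with ribosomal depletion, such as SMARTer Stranded Total RNA-Seq Pico, because it tolerates partial degradation. Confirm that the RNA was DNase-treated, and aim for 30 to 40 million read pairs each. An oligo-dT kit such as SMART-Seq is reasonable if that is the core's routine, though expect more 3′ bias in the weaker three.

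The male-only days don't compromise your genotype comparison, because both genotypes were isolated every day. They do partly confound sex with day, which library batching can't undo. Fit isolation day, library batch, sex and genotype in the model, and the sex estimate will then come from the days that included both sexes. Test the genotype-by-sex interaction as a secondary analysis, and tell your committee that it will only detect large differences.

Decide on exclusion criteria now, based on mapping rate, library complexity and gene body coverage. Drop a weak sample only if it fails those, and rerun the genotype comparison without all three to check that the main effect sizes hold.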